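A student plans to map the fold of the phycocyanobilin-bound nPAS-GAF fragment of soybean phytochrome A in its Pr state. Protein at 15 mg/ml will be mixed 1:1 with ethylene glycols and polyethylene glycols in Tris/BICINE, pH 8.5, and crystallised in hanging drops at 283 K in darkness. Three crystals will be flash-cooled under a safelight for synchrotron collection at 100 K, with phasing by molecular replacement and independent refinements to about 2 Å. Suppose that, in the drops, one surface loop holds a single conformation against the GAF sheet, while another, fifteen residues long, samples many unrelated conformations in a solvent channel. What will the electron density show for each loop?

I'll follow each loop from the drop to the map. Both enter the crystal as part of the same chain, unless the exposed one is clipped during growth. That would have to affect much of the protein to matter, and nothing here suggests protease contamination. A gel of washed crystals would reveal it, and a clipped mobile loop would be invisible anyway.

Next comes cooling, where I wonder whether the loops could end up misrepresenting their state at 283 K. To change my prediction, cooling would have to dislodge the packed loop in most molecules or gather the mobile one into a common conformation. The glycols favour vitrification, and lattice contraction typically shifts side chains and contacts slightly, which is unlikely to peel a loop off its sheet. Flash-cooling also tends to trap a mobile loop's many conformations. It could enrich an already favoured state, but this loop has none and lies in open solvent. Each copy will stop moving, yet the copies will still differ.

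Diffraction then averages over all those copies. The packed loop puts its atoms in the same places in every unit cell, so their contributions reinforce. The mobile loop's electrons are spread through the channel, contributing mainly to diffuse scattering and to density that refinement treats as bulk solvent. Molecular replacement could imprint a loop from the search model, but at 2 Å such bias should fade with refinement and be exposed by an omit map.

I therefore expect continuous, traceable density for the loop against the GAF sheet, with most side chains defined and B factors near those of its neighbours. For the fifteen-residue loop, density will fade beyond its anchors, leaving little or nothing interpretable in all three crystals. The student should leave those residues unmodelled and report them as disordered.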